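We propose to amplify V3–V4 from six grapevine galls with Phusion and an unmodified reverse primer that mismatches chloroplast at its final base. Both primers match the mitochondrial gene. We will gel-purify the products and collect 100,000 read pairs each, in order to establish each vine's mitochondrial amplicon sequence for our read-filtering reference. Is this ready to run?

Review: I paused at a selective primer paired with an editing enzyme, since selection fails when the distinguishing base is removed. A terminal mismatch can nearly abolish chloroplast reads, but Phusion may trim it and let them return. Findings differ between labs, including one unexplained exception in galls. For a bacterial survey, I would therefore ask for Taq or a phosphorothioate bond between the last two bases, and a pilot to check suppression.

Your target, however, is the mitochondrial sequence. Even with chloroplast amplifying freely, mitochondria supply roughly 5–20% of gall reads. That leaves thousands per vine, far more than a consensus needs, and competition from chloroplast won't change what they spell. Editing may well occur, but your answer will be the same. Run it as written.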